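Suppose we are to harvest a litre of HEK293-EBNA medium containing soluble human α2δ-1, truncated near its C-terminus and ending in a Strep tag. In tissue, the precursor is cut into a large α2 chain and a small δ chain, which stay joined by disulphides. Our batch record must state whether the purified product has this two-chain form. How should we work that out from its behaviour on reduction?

Begin with what each possible molecule does when its disulphides break. A cleaved molecule separates into two pieces, so the large piece loses the original C-terminus and the mass of δ. An uncleaved molecule has a continuous backbone, so it keeps both.

A stained gel measures neither property directly. It records mobility, and a faster band means chain loss only if the uncut molecule could not also run faster. Here it does. This soluble α2δ-1 is mostly uncleaved, yet migrates about 20 kDa lower after reduction, by an unknown mechanism. Since both structures can give that picture, neither the direction nor the size of the shift separates them. The procedure must follow the two properties that differ.

1. Follow the C-terminus. Heat samples equally with and without DTT, use a gel that retains 10–25 kDa products, and blot for the C-terminal Strep tag or δ. An N-terminal tag would stay with the large chain in either case.

2. Locate the signal. If it remains in the shifted main band, that species is uncleaved. If it moves to a small band, that indicates cleavage. Expect it to remain, perhaps with a faint band near 25 kDa that is probably δ from a small cleaved fraction.

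3. Follow the mass. Incubate aliquots with and without 10 mM DTT in PBS overnight at 4 °C, desalt, and run linear-mode MALDI-TOF in sinapinic acid.

4. Subtract the reduced mass from the unreduced mass. The sequence mass is the wrong reference because it omits glycans. Cleavage predicts a difference equal to the construct's δ segment plus its tag and glycans. A single chain predicts essentially zero, which is what to expect.

5. Check agreement. Incomplete reduction could also give zero, so if blot and mass conflict, first try reducing under denaturing conditions.

Neither test yields an exact percentage. If the main species keeps its tag and mass, enter "predominantly single-chain" in the record.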